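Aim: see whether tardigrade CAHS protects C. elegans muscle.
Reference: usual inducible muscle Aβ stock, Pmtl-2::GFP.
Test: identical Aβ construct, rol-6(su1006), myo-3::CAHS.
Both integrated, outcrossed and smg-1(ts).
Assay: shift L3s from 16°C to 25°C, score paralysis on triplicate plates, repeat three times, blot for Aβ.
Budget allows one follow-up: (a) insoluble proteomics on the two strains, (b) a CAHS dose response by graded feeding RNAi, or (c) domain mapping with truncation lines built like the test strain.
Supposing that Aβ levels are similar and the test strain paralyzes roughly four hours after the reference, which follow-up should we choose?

A paralysis score records the time at which a worm stops making a recognizable movement when prodded. To read a four-hour delay as protection by CAHS, the strains must experience comparable Aβ stress, equal muscle damage must produce equal scores, and CAHS must be responsible for whatever difference remains.

The first link is reasonably supported. The Aβ construct and smg-1 background match, and similar blots argue against weaker induction or competition between muscle promoters. Outcrossing reduces concern about unlinked mutations, while three repeats would make a stray plate effect unlikely.

Would equally damaged worms look equally paralyzed? Only the test strain carries rol-6(su1006), which twists the cuticle and the attached muscles and changes how the animal moves. The GFP-marked reference crawls normally. Rolling could alter both the load on failing muscle and the point at which an observer calls paralysis. I cannot predict the size or direction of that effect, but it would recur in every replicate and escape the blot. The integration site is also inseparable from CAHS in this comparison.

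Which follow-up could separate them? Proteomics would compare the same two strains and inherit the ambiguity. Truncation lines would all roll, so a marker effect could make every fragment appear protective against the reference, after considerable construction work. Feeding RNAi changes CAHS within one strain while holding the marker and insertion fixed, and body wall muscle responds to it.

Choose (b), using a trigger confined to the CAHS coding sequence. Run both strains on the same dilution series, including empty vector, since the feeding bacteria can themselves shift paralysis. Blot for CAHS alongside Aβ, so that you know the dose fell while the insult stayed constant.

If the delay shrinks as CAHS falls and the reference is unaffected, you have evidence of protection and its dose dependence. If the delay survives strong depletion, the marker or insertion becomes the likelier explanation, and the four hours should not be credited to CAHS.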